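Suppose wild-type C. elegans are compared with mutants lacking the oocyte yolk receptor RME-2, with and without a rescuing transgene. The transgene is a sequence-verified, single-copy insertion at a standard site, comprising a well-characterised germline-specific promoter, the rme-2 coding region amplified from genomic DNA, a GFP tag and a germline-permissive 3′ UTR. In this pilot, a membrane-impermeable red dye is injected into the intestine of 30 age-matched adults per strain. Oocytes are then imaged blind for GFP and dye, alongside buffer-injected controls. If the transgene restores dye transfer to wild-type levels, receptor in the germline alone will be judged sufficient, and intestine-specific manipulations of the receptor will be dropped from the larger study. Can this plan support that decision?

The decision rests on rescue occurring in animals whose receptor is confined to the germline. Blinding, age matching and buffer injections address scoring bias, developmental differences and autofluorescence. The unrescued mutants will show whether dye accumulation depends on RME-2, and successful rescue would establish that the GFP fusion functions. Silencing or an inactive fusion would cause failure to rescue, so neither threatens a positive result.

Dye spilled during injection could bypass the intestine. That would matter if substantial, because an intestinal requirement would go untested. Mutants could remain dark either way, since they also lack oocyte uptake, so the strain comparison does not exclude this route. Spillage should, however, be visible at injection.

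The remaining question is where the transgene is expressed. A single copy at a standard site limits array and position effects, and the promoter is well characterised. But a coding region amplified from genomic DNA retains its introns, which can contain enhancers or alternative start sites. The promoter's specificity with other inserts does not establish the specificity of this one. Sequence verification cannot settle that, and a germline-permissive 3′ UTR does not prevent somatic expression.

RME-2's established role in oocytes makes germline rescue the likeliest explanation. However, the pilot exists because an intestinal role is being entertained, and if one exists, the gene's own sequences could restore it along with oocyte expression. Imaging only oocytes would give the same result in both cases, and the intestinal experiments could be dropped wrongly.

The plan can therefore support the decision with two small additions. Image the intestine for GFP in the rescued animals, using non-transgenic worms to account for gut autofluorescence, and exclude injections that visibly spill into the body cavity. If transfer is fully restored without detectable intestinal receptor, it is reasonable to drop the intestine-specific manipulations.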